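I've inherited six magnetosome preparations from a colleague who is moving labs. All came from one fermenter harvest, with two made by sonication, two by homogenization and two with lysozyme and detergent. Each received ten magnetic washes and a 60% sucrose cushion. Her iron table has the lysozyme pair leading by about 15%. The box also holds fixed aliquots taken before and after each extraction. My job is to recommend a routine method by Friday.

I need to know how many cells each method left whole before I trust that table. Intact cells are magnetic and can get through all those washes and the cushion. Magnetite may be only 25–45% of their iron, and they keep the rest, while lysed cells lose it in the washes. The worst extraction could therefore read highest.

First, I'll stain the fixed aliquots with a permeant DNA dye and count cells by flow cytometry. The after count divided by the before count, adjusted for dilution, gives each batch's unlysed fraction, u. This is the measurement that matters most.

Second, I'll work out the plausible bias:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Here k is recovery of whole cells relative to free magnetosomes, which I'll vary from 0 to 1. Magnetite's share of cellular iron, f, depends on growth conditions, so I'll try 0.25 to 0.45. With equal recovery, the excess is about 25–45% at 90% lysis, 9–17% at 96%, and 2–4% at 99%. A lead within a batch's range earns no credit.

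Third, I'll scan many low-magnification electron microscopy fields from each product for whole cells.

Fourth, I'll test directly, because the evidence for this bias is only suggestive and the formula isn't a validated correction. I'll thoroughly disrupt and rewash one aliquot and only rewash another. Extra iron loss together with vanishing cells would support carryover. Nano-flow cytometry could add a comparison, but it suits single, membrane-wrapped particles, counts a chain as one and misses large aggregates.

Finally, I'll disrupt and purify any cell-containing product again before remeasuring it. With nearly complete lysis and no cells in the product, iron is a reasonable measure of magnetosome mass.

I expect to recommend mechanical lysis. I'd start with 20 minutes of cold, pulsed probe sonication for the fullest release, or one homogenizer pass at 10 kpsi if chains and scale matter more, and keep measuring u for every batch.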